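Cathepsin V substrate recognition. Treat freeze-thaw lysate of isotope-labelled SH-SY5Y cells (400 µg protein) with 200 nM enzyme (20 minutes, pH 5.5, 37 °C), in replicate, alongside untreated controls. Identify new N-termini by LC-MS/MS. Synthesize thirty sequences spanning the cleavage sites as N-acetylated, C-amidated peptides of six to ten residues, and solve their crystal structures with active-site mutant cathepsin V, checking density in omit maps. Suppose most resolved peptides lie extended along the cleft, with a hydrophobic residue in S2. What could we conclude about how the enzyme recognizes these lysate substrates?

Each site begins within a largely folded lysate protein, where neighbouring structure determines which bonds can reach the cleft. Cleavage creates an N-terminus, and mass spectrometry records its position. Endogenous proteases could contribute, but untreated controls account for most of that, and 200 nM added enzyme over 20 minutes should dominate the new cuts.

Synthesis then carries forward six to ten residues and leaves behind the structure that presented them. The caps remove terminal charges but do not restore those constraints. A free peptide can slide along the cleft and place whichever hydrophobic residue fits best in S2, including one that was inaccessible in the protein. A shift of just one residue changes every subsite assignment. Because cathepsin V has broad specificity and binds largely through backbone contacts, such alternatives are likely for an appreciable share of the sequences. Shifted peptides would still lie extended with a hydrophobic residue in S2, so that observation cannot show that the original binding has been reproduced.

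Crystallography filters the set again. Weak or disordered binders drop out, favouring peptides with a good S2 anchor, and only the ordered portion of each survivor is seen. An omit map supports the presence of those residues, but cannot establish that they occupied the same subsites when the protein was cut.

The structures would therefore show that cathepsin V binds these peptides in an extended conformation and favours hydrophobic residues in S2. They would not by themselves show how it recognizes the corresponding proteins, and some peptides will probably bind or be cut at different positions. For each, the residue in S2 should be compared with the P2 residue assigned from the lysate, and the peptide should be digested with wild-type enzyme to map its cleavage by mass spectrometry. Only where protein cleavage, peptide cleavage and crystal register agree is the structure a good model of local recognition in that substrate.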